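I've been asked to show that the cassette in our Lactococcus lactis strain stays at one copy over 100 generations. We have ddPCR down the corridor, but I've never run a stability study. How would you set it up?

I'd passage three independent cultures without selection and compare copy number at generations 0, 50 and 100.

1. Grow from separate colonies in your usual medium, typically GM17 at 30°C, unshaken.
2. Dilute 1:1,000 daily. Each regrowth is about ten generations, so you need ten transfers.
3. Freeze pellets and glycerol stocks at the start and every passage, so you can date any change.
4. Use stationary cells and a single-copy reference within about 10 kb of the insertion, outside any homology arms, since replicating chromosomes carry extra copies of loci near the origin.
5. Run duplex ddPCR in triplicate on DNA digested outside both amplicons to separate tandem copies. Include parental and no-template controls.

Agree on acceptance limits beforehand, say 0.8 to 1.2, checked against the scatter at generation 0. Because averages hide minority losses, also screen 100 final colonies per culture by junction PCR. Finding none without the cassette puts loss below about 3% at 95% confidence.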